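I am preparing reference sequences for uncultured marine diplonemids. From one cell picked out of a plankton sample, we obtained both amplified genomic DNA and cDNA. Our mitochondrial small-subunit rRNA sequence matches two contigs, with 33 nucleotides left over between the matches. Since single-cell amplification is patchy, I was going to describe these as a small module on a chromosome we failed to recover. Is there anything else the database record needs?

Before describing a lost chromosome, check whether those bases are already on your two contigs. In several diplonemids, A-to-I and C-to-U edits crowd together, often at module ends, so an alignment stops while the module continues. Whether your lineage does this is unknown, but you can test it directly.

1. Orient both contigs like the RNA. Copy about 50 bases beyond the end of the first match and 50 ahead of the second.
2. Continue both matches into the leftover sequence without gaps, allowing cDNA G over genomic A and cDNA T over genomic C. Reverse changes do not count, and a fit of only a few bases is weak evidence.
3. Consider any T run remaining at the junction as appended uridines.
4. Inspect the DNA reads at each proposed edit to exclude variants or assembly errors.

If the two extensions account for the stretch, submit two modules with corrected ends and annotate the inferred edits. If neither fits, search every contig and raw DNA read with the same allowances. Amplification dropout remains possible, but label the stretch unassigned until you have its source.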